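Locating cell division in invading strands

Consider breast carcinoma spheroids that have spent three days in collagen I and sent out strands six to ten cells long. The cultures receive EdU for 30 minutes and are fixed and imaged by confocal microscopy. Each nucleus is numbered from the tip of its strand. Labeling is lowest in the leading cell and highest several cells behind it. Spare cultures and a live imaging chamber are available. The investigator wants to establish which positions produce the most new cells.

EdU marks where DNA is copied, which need not be where division happens. In 3D strands, cells tend to replicate as followers and move forward during G2. Leaders can therefore divide most often while labeling least. Two-color FUCCI can conceal this because it merges S with G2, and G0 with G1.

1. Score each phase separately at every rank. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

2. Plot G2/S and M/Ki-67 beside the raw fractions. Stationary cells with uniform phase durations give flat ratios. A rise toward the tip suggests drift, even if quiescent leaders flatten the raw curves. Predict divisions per cell from the raw mitotic fraction.

3. Separate G2 cells by age, using EdU pulses of 15 to 120 minutes followed by immediate fixation. Labeled G2 cells left S during the pulse, and unlabeled ones left earlier. With drift, the youngest follow the S profile and older ones lie farther forward. Late S cells may contaminate the youngest group.

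4. Film living strands and count divisions per cell-hour at each rank to exclude prolonged mitosis. Align about a hundred tracks backward from division and average their signed velocity relative to the moving tip. Expect forward movement in G2 and almost none before it. Individual tracks and unsigned speeds obscure this bias.

5. Test whether the movement is sufficient. For each phase fraction ρ, solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Obtain diffusivity D and velocity V from tracks, adding negative velocity for G2. Set transition rates from phase durations, let each mitosis yield two cells, and fit position-dependent cycle entry to the S profile. Compare predicted and observed mitoses.

Whether leaders actually overtake followers depends on the S gradient, drift speed, and G2 duration. Live confirmation is limited and laboratories report mixed results, so let your own division counts decide.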